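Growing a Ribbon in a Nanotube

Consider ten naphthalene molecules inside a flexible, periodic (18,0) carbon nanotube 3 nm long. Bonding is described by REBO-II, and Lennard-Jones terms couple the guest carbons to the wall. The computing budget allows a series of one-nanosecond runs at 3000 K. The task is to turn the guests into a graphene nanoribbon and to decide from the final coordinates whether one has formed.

Hydrogen plays two roles in this system. It obstructs fusion while it remains on the precursors, but it keeps the product flat by terminating its edges. Default parameters release too little, and further heating endangers the tube. Drastic weakening of the C–H bond leaves bare carbon that tends to roll into cages or inner tubes.

The useful bond energy is therefore confined to about 3.7–4.0 eV. To reach it, increase β in the attractive C–H term, B·exp(−βr), from 1.4344 to about 1.54 Å⁻¹, and leave liberated hydrogen available to rebind. Run values from 1.50 to 1.57 at intervals of 0.01, minimizing each product.

Judge three quantities together, because cages also contain hexagons. A good ribbon has a high hexagon count, guest atoms averaging about 0.6–0.8 Å from their best-fit plane, and a ratio of bound hydrogen to guest carbon near 0.3. Hydrogen-rich fragments call for a larger β, whereas bare, curled edges call for a smaller one.

The influence of initial packing is unknown, so repeat with fresh arrangements. The tuned trajectories do not establish real kinetics or mechanisms.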